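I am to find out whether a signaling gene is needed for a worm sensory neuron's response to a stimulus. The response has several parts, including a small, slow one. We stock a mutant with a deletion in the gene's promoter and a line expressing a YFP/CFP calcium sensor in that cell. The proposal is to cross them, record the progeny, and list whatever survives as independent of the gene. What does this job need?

I should image a true null beside the promoter mutant and matched wild type. With tax-2 in AFD, a late CO2 rise grows in the promoter mutant but disappears from null recordings, probably because the promoter allele leaves some function. My gene may behave differently, but that is reason to check before calling anything independent.

Both mutants get the same sensor. Its promoter might need my gene, so I'll keep faint progeny and genotype them. I'll aim for 10–20 animals per genotype across several days, with wild type at each mutant's settings.

Each phase gets its own (Rf − R0)/R0, comparing the ratio during that phase with the ratio beforehand. One average could cancel a fall against a rise.

Should a faint null lack a phase, I can't count on longer exposure having revealed it. I'll run all genotypes together with wild type dimmed to that signal at the same exposure. If the control loses it too, I'll try a brighter sensor on an independent promoter. I'll report a loss only when equally faint wild type shows the phase.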